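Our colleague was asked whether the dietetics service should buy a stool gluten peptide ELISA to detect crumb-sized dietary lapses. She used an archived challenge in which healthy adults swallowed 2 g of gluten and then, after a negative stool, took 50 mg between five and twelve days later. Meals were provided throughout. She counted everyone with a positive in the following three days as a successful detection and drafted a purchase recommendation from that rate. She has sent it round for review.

Stool peptides from a gram-scale dose can reappear after days of negative results, a week or more after ingestion, at concentrations that a fresh 50 mg dose also produces. Some of her successes may thus belong to the first dose, making the kit look better at finding crumbs than it is. The recommendation needs reworking.

She should begin by dating each positive from both doses. Working windows are 0.5–3 days for the small dose and 0.5 to at least 8 days for the large one. Only a positive inside a single window earns an attribution. Someone redosed on day five and positive only on day seven becomes "indeterminate, possible carryover", whatever the intervening stools showed. That timing suits the new dose without excluding late excretion.

She should then present two detection rates, one treating indeterminate people as detected and one treating them as missed. If the purchase is justified only by the higher rate, the archive does not settle it. Those redosed latest are most informative, although day eight is not a proven endpoint. Had everyone overlapped, the design could not have isolated 50 mg at all.

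To quantify the inflation, she needs volunteers given just 2 g, sampled at matching times under the same negative-stool rule. Their positive proportion c converts her observed proportion q into (q − c)/(1 − c), provided the sources act independently.

Any new challenge should put 50 mg first, about four days ahead of the next dose. Normal eating or gram doses call for more than a week's wait as well as negative stools, with two weeks a cautious but unproven choice. Every stool should be homogenised and tested at least in duplicate, with urine as an imperfect check on fresh exposure.

Finally, she should tell the service that these windows have little evidence behind them and may differ with ordinary food, children or coeliac disease.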